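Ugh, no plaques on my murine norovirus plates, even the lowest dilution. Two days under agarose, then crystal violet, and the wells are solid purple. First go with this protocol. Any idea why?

Solid purple means the monolayer survived, and my first bet is that the plaques were too small to see because the cells were too dense or you stopped early. Hold the plate over a light box and check it under the microscope for pinpoint holes. Next time, aim for 60 to 80% confluence at infection and stain duplicate plates at 48 and 72 hours.

The next suspect is the cells. You need RAW 264.7 or BV-2, preferably at low passage, as old or activated RAW cells plaque poorly. After that comes a weak stock, so use a fresh -80°C aliquot and start at 1:10. For six-well plates, adsorb 0.5 mL for an hour with gentle rocking.

An overly stiff overlay also keeps plaques tiny. Check that you used low-melting agarose, usually 1.5% final in complete medium, cooled to about 37 to 40°C before adding.

To separate these quickly, infect a couple of wells under liquid medium, alongside a known good stock if you can borrow one. Obvious cell death within two to three days points to the overlay or timing. If only the borrowed virus kills, your stock is the problem, and if neither does, thaw new cells.

Some strains make poor plaques regardless. If yours kills cells in liquid but won't plaque, try a methylcellulose overlay or titrate by TCID50.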